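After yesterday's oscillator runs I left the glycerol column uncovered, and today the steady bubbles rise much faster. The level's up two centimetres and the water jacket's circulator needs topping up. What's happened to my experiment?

Water has most likely leaked from the jacket into your glycerol. That would explain the higher level, the low circulator and the faster bubbles together, and yesterday's vibration may have loosened a seal or opened a crack. Uncovered glycerol does absorb moisture, but nowhere near two centimetres overnight. Just 10% water cuts its room temperature viscosity roughly sixfold.

1. Switch off the circulator and clamp its hoses before topping anything up. Mark both levels, and check whether its loss is comparable to the column's gain. Two centimetres is about 40 mL in a 5 cm bore, or 160 mL in a 10 cm bore.

2. Sample the top and bottom of the column, since water tends to sit on top. Compare with fresh stock by refractive index or density. Pure glycerol reads about 1.474 and 1.261 g/mL at 20 °C, against 1.458 and 1.235 with 10% water.

3. If it is diluted, empty and dry the column, then run the jacket with food dye in the water. Wipe the inner wall, seals and ports with white tissue. Leave it overnight at working temperature if nothing shows, and avoid testing glass with compressed air.

4. If the samples match fresh stock, check the column temperature and let it stand with the gas off. A low circulator can lose temperature control, and retained bubbles can raise the level.

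Replace a failed seal, or have cracked glass repaired or replaced. To keep working with a sound column and a leaking jacket seal, you could drain the jacket and log room temperature runs, provided glycerol doesn't seep back the other way. Refill with fresh glycerol, change the circulator water, and fit a vented cover.

Set today's measurements aside. Yesterday's may be usable, but the leak could have begun during the runs, so compare rise speeds of similar-sized steady bubbles in the earliest and latest videos, and keep the data from before any drift.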